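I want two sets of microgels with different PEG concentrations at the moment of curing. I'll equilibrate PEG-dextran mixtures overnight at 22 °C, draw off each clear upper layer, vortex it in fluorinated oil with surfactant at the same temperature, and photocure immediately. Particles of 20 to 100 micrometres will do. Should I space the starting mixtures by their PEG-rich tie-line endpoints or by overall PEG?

Using an equilibrium number for something freshly shaken calls for care, because agitation can remix phases and quick setting can preserve the result. When PEG-rich and dextran-rich phases are vortexed together and cured at once, pellet polymer content follows overall PEG, apparently for that reason.

That requires both aqueous phases to be in the tube, however. You leave the dextran-rich layer behind, and fluorinated oil cannot dilute an aqueous droplet. Your droplets are simply small portions of the equilibrated upper layer, whose composition is the endpoint.

Space the mixtures by endpoint. Changing overall PEG along one tie-line would only change how much upper layer you collect. Choose two well-separated tie-lines, ending at perhaps 18 and 30 wt% PEG, then emulsify and cure as planned.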